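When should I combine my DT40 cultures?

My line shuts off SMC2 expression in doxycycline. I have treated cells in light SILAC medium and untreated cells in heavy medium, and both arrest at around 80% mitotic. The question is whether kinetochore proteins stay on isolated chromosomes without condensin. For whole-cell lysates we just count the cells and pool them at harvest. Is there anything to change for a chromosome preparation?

Yes, move the pooling to after purification and base it on DNA. Chromosomes lacking condensin seem to survive lysis and gradients poorly, and sharing a tube with normal ones does not protect them. You could recover only about half as many, which would make retained kinetochore proteins look depleted. Simply rescaling to histones is unreliable, perhaps because background proteins do not fall with chromosome yield and so end up looking enriched.

Grow extra doxycycline-treated cells and make about three identical isolations per condition, pooling within each condition. Measure both pools with PicoGreen, in its linear range and before adding SDS. Pick a DNA mass m that the smaller pool can supply, and combine a volume m/c of each, where c is that pool's concentration. If all core histones come out near one, report log2(R_protein/R_H4), using light/heavy for R.

Believe small shifts only when independent pools reproduce them. The fragility explanation is indirect, so record your DNA yield per mitotic cell. You also see only surviving chromosomes, so stain intact cells for your main hits.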